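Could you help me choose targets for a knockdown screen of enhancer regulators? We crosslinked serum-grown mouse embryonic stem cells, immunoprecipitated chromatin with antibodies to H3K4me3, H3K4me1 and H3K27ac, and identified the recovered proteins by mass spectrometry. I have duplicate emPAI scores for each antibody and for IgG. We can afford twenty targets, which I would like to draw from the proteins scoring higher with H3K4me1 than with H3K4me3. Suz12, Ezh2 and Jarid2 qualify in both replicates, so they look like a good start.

Keep those three out of your enhancer slots. They are subunits of PRC2, which binds bivalent promoters in these cells. A pulldown reports the marks on all the fragments a protein occupies, and Polycomb proteins spread over broad regions where H3K4me3 and H3K4me1 are similarly low. The scores nearly tie, and PRC2 tends to tip toward H3K4me1. Replicates and partner subunits sample the same chromatin, so they repeat the error.

Here is how I would choose the twenty.

1. Average the duplicates and retain proteins at least fivefold above IgG.
2. Provisionally call each a promoter binder if H3K4me3 is higher, or an enhancer binder if H3K4me1 is. Record the H3K4me3/H3K4me1 ratio.
3. Flag every PRC1 and PRC2 subunit by name as unreliable, including any on the promoter side. Read their enhancer calls as possible binding around repressed promoters. This step does most to protect your screen.
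4. Label other near ties ambiguous, since equal scores need not mean binding to both kinds of element.
5. For proteins with emPAI of about 0.1 or more, roughly rank the activity of their chromatin as emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)]. A low value with a near tie fits repressed promoters without proving it.
6. Where ChIP-seq exists, correlate the protein's binned signal with each mark, and inspect both marks over whole bound regions plus several kilobases of flank. Set your near-tie cutoff from the margins of the wrong calls, and report accuracy for each class with and without Polycomb.
7. Pick targets from the unflagged enhancer calls that clear that cutoff, remembering that real enhancer binders often occupy promoters too.

The evidence for this bias is narrow and supplies no universal cutoff, so finish step 6 before ordering reagents.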